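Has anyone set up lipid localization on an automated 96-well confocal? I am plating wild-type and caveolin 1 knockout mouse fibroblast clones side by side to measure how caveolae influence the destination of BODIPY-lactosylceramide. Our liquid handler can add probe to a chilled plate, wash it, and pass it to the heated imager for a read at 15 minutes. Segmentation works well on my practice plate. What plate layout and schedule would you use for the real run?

Give your test wells 3 hours of uninterrupted exposure to 5 µM albumin-complexed probe at 37 °C, then wash and chase for 1 hour before reading. Your current schedule samples early uptake, which probably runs mostly through routes other than the slowly budding caveolae. Knockouts can look normal then and still accumulate lysosomal lipid after hours of excess. Rereading the pulse-labeled plate later is not an established substitute, because no more lipid is supplied.

Spread the genotypes across the plate, and stagger additions so every well gets the same timing. Dispense 20 nM LysoTracker Deep Red late in the chase and image live. Have the software report background-corrected BODIPY in the lysosomal mask as a fraction of each cell's total, then summarize by well and clone. Put cold-binding and 15-minute controls on companion plates, where the genotypes should be indistinguishable.

Laboratories have had mixed results, and the shortest effective exposure is unknown. Run a pilot to see whether your loaded clones separate, ideally including a line with caveolin 1 restored, before committing more plates.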